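# Record spontaneous beats before pacing stem-cell cardiomyocytes

In small clusters of human stem-cell-derived cardiomyocytes, an action potential duration (APD) difference between isogenic lines can appear during spontaneous beating yet be undetectable under pacing. Paced cluster recordings alone can therefore make a real difference look like none. Analyse spontaneous beats as fully as paced ones.

The likely reason is that faster potassium channel closure lets one line drift to a more depolarised voltage before each spontaneous beat, altering other channels' availability, whereas a stimulus arrives before that drift develops. Paced cluster recordings may instead simply be too insensitive, but spontaneous recording helps either way.

Fast pacing adds another problem. From about 1.5 Hz in monolayers and 2 Hz in clusters, slower-repolarising preparations can stop following the stimulus, which biases the remaining sample.

1. Prespecify spontaneous and paced APD at 90% repolarisation as endpoints, correcting for two tests.
2. Using perforated patch clamp, record stable spontaneous activity without holding current.
3. Pace with 3 ms pulses at 1.2–1.3 times threshold until APD settles. A workable rate is 1 Hz, or down to 0.2 Hz if intrinsic beating permits, but slowing down does not necessarily uncover a hidden difference. Report the fraction captured at every rate.
4. Average at least ten consecutive beats per condition. Measure APD, cycle length, upstroke velocity and take-off potential, the voltage just before the upstroke. Maximum diastolic potential alone can miss the voltage difference.
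5. Account for rate, because slower beating usually lengthens APD. If the longer-APD line beats more slowly, compare clusters at overlapping cycle lengths. Validate any rate-correction formula against your paced data.

Field potentials from monolayers paced at 0.8 Hz can separate lines that paced clusters miss. This is not a like-for-like comparison, since preparation size, readout, stimulation or bathing solution could be responsible.

If only spontaneous APD differs and you want to attribute that to pacing, record the same clusters unpaced and at your usual pacing rate, and test whether the gap between lines shrinks. If it does not clearly shrink, low sensitivity remains possible, and paced monolayers are the first thing to try.

The missed difference is known for immature clusters of one genetic background carrying KCNH2 N996I, with K897T on the same versus the opposite allele. Pacing remains the right way to control rate and still detects the corresponding difference with A561T. Check before assuming either outcome for other variants, backgrounds or mature cells.

By default, record spontaneous activity first, then pace near 1 Hz, and report both before concluding that two lines are alike.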